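Glowing nucleoli are a warning sign when fluorescent Cas9 is used to track messenger RNA. A guide RNA should direct the protein to its target, which it follows into the cytoplasm. When Cas9 is plentiful, there is probably too little guide to go round, and unloaded protein lodges in nucleoli.

Something similar affects assays of protein destruction. A target produced in large amounts can persist even though it binds the partner that should condemn it, probably because the machinery downstream is overloaded. In both cases, abundant copies miss their expected fate, and a sound component looks faulty.

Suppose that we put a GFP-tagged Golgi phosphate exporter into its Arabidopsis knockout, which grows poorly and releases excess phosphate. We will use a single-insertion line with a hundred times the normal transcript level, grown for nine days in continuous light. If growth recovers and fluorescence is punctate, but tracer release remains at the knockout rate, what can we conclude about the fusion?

Normal function is again being inferred from an abnormal supply, which may exceed whatever directs a protein to its destination.

| Part | RNA imaging | Destruction assay | Seedlings |
|---|---|---|---|
| In excess | Cas9 | Target | Exporter |
| Suspected limit | Guide | Disposal | Golgi retention |
| Fate of surplus | Nucleoli | Survival | Some at the surface |
| False verdict | Bad guide design | Resistant target | Inactive fusion |

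The parallels cannot tell you which way efflux moves. It is a particular fact about this exporter that strong overexpression can raise release as much as deletion, probably through a faint plasma membrane pool. Recovered growth and bright puncta do not exclude that pool, so high efflux here cannot show inactivity.

There is no established partner to top up, as there is for Cas9. Instead, test at least two native-promoter lines beside wild type and knockout, with transcripts measured. Normal efflux would show that the fusion works. Study the original line separately for gain of function, looking for surface fluorescence and checking that sulfate release is unchanged.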